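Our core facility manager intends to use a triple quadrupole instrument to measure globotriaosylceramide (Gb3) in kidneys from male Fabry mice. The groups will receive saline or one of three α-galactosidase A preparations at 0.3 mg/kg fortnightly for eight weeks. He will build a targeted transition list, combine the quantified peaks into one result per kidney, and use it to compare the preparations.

Kidney Gb3 in these animals responds unevenly: non-hydroxylated species fall, while those with one or two extra hydroxyls hardly change. About half the total persists, so matching combined results would not demonstrate equivalence. A targeted assay sees only what is listed, so he should include transitions for all three classes, allowing 15.9949 Da per extra hydroxyl, and report each class relative to saline controls. If the hydroxylated pool is large and static, he should first try comparing non-hydroxylated sums. Sharper separation is not assured, and he should keep the totals alongside.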